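Measures taken to abolish an activity often leave enough to imitate the real thing. Replacing the key residue at a protease's cutting site should protect a protein, yet normal-looking fragments can still appear. The enzyme probably cuts one residue upstream, but an observer could decide that it was never responsible.

Similarly, heat and an inhibitor are used to silence a mouse's own phosphatases before a reporter phosphatase is measured. In kidney, an unidentified enzyme survives both, and its activity gets credited to the reporter. Each error comes from excluding a cause because it was supposedly eliminated.

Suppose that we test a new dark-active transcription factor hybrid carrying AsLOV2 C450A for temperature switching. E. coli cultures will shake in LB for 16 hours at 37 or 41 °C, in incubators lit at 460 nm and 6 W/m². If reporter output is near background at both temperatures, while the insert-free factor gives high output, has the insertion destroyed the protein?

That inference excludes one input on the strength of a single substitution. As with the cutting site, blocking the familiar reaction may leave another available. As with the kidney, the effect would then be assigned to the wrong source: repression by light would be scored as a broken protein, and a usable switch discarded.

The result cannot establish destruction. C450A guards against brief handling light, but 16 hours at this modest intensity turns hybrids off, probably through flavin photoreduction. Compare 37 °C darkness, 37 °C illumination and 41 °C darkness, with insert-free and factor-free controls. Check culture temperatures and normalize fluorescence to density. A working hybrid should be bright only at 37 °C in darkness. Run all further temperature tests unlit.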